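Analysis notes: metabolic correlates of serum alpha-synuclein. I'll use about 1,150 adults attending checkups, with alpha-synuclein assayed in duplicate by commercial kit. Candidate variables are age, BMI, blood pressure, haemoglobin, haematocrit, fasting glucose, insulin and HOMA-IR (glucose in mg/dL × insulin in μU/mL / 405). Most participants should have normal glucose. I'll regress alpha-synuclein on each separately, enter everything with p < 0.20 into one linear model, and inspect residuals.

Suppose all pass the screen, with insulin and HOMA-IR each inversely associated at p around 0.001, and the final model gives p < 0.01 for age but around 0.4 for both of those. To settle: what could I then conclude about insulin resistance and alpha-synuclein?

HOMA-IR is insulin multiplied by glucose and a constant. In a mostly normoglycaemic population, glucose varies by roughly 10 to 15%, while fasting insulin varies severalfold. HOMA-IR is therefore nearly a rescaled copy of insulin, with a correlation probably above 0.95. Including glucose makes the redundancy greater still, and if all three are log-transformed it becomes exact.

Each coefficient in the final model asks what that variable adds with the others held fixed, and HOMA-IR has almost no room to vary once insulin and glucose are fixed. A correlation of 0.95 to 0.98 alone inflates standard errors roughly three to fivefold. A p value of 0.001 corresponds to about 3.3 standard errors, and fourfold inflation reduces that to about 0.8, or p around 0.4. The supposed result could thus arise with no weakening of the underlying association, and residual plots would not reveal why. Haemoglobin and haematocrit overlap similarly, though that mainly harms their own coefficients.

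Real confounding by age or BMI could also have removed the association, but these p values cannot distinguish that from redundancy. Age can remain significant simply because it has no near duplicate in the model.

Haemolysis also deserves a check, because red cells hold most of the alpha-synuclein in blood and release an enzyme that degrades insulin. Even mild haemolysis raises the former, although an inverse association would require appreciable insulin loss too, which is less likely with prompt processing. Blood haemoglobin does not measure this, whereas a serum haemolysis index does.

The supportable conclusion is that insulin resistance markers are inversely associated with alpha-synuclein before adjustment, and that their independent association remains unresolved. It would be wrong to report that it disappears or is explained by age. The model should be refitted with HOMA-IR alone, omitting insulin and glucose and keeping age, BMI, blood pressure and one red cell measure. That coefficient and its confidence interval will answer the question.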